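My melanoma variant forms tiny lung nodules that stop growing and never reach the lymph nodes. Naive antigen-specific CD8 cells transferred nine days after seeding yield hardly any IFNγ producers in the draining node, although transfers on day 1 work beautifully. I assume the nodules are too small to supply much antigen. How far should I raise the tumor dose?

Measure recognition before raising it. Even tiny, nonprogressing nodules can supply enough antigen to activate cells in tumor-free nodes while leaving them incompletely differentiated. Day 1 is the likely anomaly, boosted by cells dying after injection.

Repeat both transfers with dye-labeled cells, adding unchallenged recipients. Examine CD69 at 24 hours, then division and peptide-restimulated IFNγ in parallel mice five days after transfer. If the day 9 cells induce CD69 and divide, antigen is reaching them. Suspect ignorance only if CD69 stays at baseline. This pattern hasn't held in every laboratory, so let your own staining decide.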